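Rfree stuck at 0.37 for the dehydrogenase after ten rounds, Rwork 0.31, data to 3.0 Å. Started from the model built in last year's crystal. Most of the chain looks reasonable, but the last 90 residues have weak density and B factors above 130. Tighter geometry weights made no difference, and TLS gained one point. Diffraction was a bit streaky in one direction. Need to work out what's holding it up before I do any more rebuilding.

My best bet is that the last 90 residues sit differently in this crystal, although the streaks make a lattice defect a serious second. Run Xtriage first, since it helps screen for the other causes below.

1. The domain has moved or is mobile. Delete it, refine, and inspect the difference map. If shifted density appears, place the domain separately with Phaser or MOLREP, reset its B factors, and refine it as a rigid body, then with jelly-body restraints. If nothing returns and Rfree barely changes, it is probably disordered, which alone is unlikely to explain 0.37.

2. There is a lattice translocation defect. Look for alternating sharp and streaked rows, an off-origin native Patterson peak too close for real packing, and ghost density. Correcting the intensities can help considerably. A peak without ghosts may be ordinary translational NCS.

3. The symmetry is too high, possibly with twinning, especially if you inherited last year's space group. Check the L-test, reprocess in P1 and run Zanuda. Twin refinement lowers R factors regardless, so use it only with independent evidence.

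4. The data are anisotropic. Compare directional CC1/2 limits and try STARANISO if they differ substantially.

If none of these helps, collect from another crystal or a better region with a small beam, using last year's model for reference restraints.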